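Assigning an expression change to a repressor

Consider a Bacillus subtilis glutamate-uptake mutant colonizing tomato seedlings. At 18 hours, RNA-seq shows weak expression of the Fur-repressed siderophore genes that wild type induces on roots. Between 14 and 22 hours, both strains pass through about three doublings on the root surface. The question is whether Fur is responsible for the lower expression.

Test the repressor directly. An uptake mutant that has gone quiescent in its host can miss induction of any regulon, but this one multiplies normally through the sampling period, so a separate responsiveness test is unnecessary. Delete fur in both backgrounds and measure a siderophore transcript in iron-replete culture and on roots at 18 hours. If the deletion abolishes the difference between strains on roots, the effect depends on Fur. If the double mutant is derepressed in culture yet remains low on roots, Fur is not the explanation.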